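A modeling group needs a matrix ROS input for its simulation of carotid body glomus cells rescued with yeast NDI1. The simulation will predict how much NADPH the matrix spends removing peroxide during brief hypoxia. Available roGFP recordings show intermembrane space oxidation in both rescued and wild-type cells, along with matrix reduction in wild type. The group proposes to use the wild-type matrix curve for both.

Write the hypoxic change in matrix ROS production as ΔP = L − D, where D is lost dehydrogenase output and L is added leakage from matrix-facing NDI1 as reduced ubiquinone accumulates.

Without NDI1, L = 0 and production falls. With it, L apparently exceeds D, even alongside complex I. Escaping peroxide could then mimic normal intermembrane space oxidation, so copying the wild-type curve risks reversing the predicted change in NADPH demand.

Because this leakage is inferred, record matrix roGFP in rescued cells. Constrain the input's direction with ΔR = R(hypoxia) − R(baseline), where R is background-subtracted F400/F484 and positive means oxidation.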